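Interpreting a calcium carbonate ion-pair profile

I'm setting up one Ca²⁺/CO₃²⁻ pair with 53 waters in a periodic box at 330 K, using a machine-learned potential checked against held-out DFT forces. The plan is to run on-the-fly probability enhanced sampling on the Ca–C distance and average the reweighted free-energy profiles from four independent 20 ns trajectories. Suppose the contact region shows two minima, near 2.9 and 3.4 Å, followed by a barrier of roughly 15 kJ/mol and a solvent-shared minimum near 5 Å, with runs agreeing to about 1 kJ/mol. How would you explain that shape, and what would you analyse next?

The shape matches stepwise separation of the pair. At 2.9 Å, carbonate binds calcium through two oxygens, and at 3.4 Å it binds through one. Near 5 Å, water bridges the ions. The barrier arises because the last direct Ca–O contact must break while water moves in to replace it. At 330 K, 15 kJ/mol is about 5.5 RT.

This reading could fail if the bias moved the ions faster than their hydration shells could adjust, leaving a profile that reflected the sampling. That would require solvent relaxation to be slow relative to the changing bias and the run length. Water around calcium exchanges in roughly tens to hundreds of picoseconds, so each 20 ns run spans hundreds of exchange times. The bias in this method also settles to a nearly static form, after which reweighting recovers equilibrium populations. Substantial lag or trapping would tend to make independent runs disagree, and yours agree to about 1 kJ/mol, far below the barrier height.

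Next, I would reweight the trajectories onto two-dimensional surfaces of Ca–C distance against calcium's coordination by carbonate oxygens and by water. These will confirm the binding modes and show whether water enters before or after the contact breaks. I would then integrate each basin to obtain its population.

The profile stands as your model's equilibrium description of bidentate, monodentate and solvent-shared ion pairs.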